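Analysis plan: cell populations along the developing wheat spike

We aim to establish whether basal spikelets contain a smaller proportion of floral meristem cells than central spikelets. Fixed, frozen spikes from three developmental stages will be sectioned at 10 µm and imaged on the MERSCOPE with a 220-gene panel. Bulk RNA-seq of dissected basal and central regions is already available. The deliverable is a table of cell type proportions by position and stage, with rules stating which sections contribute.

The proportions depend on which slides reach the instrument, so we fix that rule first. Transparency will not be an inclusion criterion. Wheat sections can decode well while remaining visible, probably because their walls withstand protease and detergent. Applying the animal tissue endpoint could discard every usable slide.

1. We will mount spares for each stage, since adhesion, RNA integrity and capture differ between replicates.
2. Before hybridization, we will image autofluorescence at 10× in the DAPI channel and log the illumination.
3. Slides will be photobleached in 70% ethanol for 3–8 hours and reimaged at the logged settings. Those still bright will receive the longer times, because background competes with transcript spots.
4. Hybridized, gel-embedded sections will receive one day in clearing buffer with proteinase K at 47 °C.
5. They will await the instrument for one to four days in enzyme-free clearing buffer at 37 °C. Visible tissue will not trigger further digestion.
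6. On the imaging day, we will inspect autofluorescence before staining and add 3 hours of bleaching if it is high.
7. We will apply DAPI and PolyT and verify the stain microscopically. A slide qualifies when digestion is complete, background has declined and nuclei are distinct.

Decoded sections will be assessed before cell typing. Rough guides for a panel of this size are 80–150 transcripts per filtered cell, blanks near 0.3% of detections, and a Spearman correlation of 0.6–0.7 with matching bulk RNA-seq. These depend on the panel, so we will also require known markers in their expected tissues. We will then annotate cells and calculate proportions by position within each spike.

The timings have not been optimized, and no numerical background limit exists. We will archive all inspection images and set our working limit by comparing them with the first decoded runs.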